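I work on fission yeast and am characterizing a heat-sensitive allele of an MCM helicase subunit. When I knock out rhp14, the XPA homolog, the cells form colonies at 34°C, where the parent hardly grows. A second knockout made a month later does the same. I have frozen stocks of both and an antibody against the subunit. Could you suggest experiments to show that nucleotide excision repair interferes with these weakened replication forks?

Use the antibody first, because your knockouts may have recovered their helicase. Heat-sensitive proteins are often degraded, and a replication mutant can produce mutations that restore them. Those cells then outgrow their neighbors during ordinary culture. Your second knockout went through the same selection, and a third would too. The evidence for this comes from budding yeast, with suppressors inferred but unmapped, so check your own strains as follows.

1. Revive the exact stocks you scored, along with the parent and wild type, at 25°C. Run a time course at 34°C to find when the parent loses the subunit. Harvest all four strains after that interval and immunoblot with a loading control. If the parent's protein never falls, it may be stable but inactive, and you must rely on steps 3 to 5.

2. Read each knockout against the parent. This comparison matters most. A knockout with a restored band cannot show how forks manage with scarce helicase, so describe its growth as accompanying restored protein and leave repair out of the conclusion.

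3. Knock out rad13, the XPG homolog, in the helicase mutant. Avoid rad16 and swi10, which also function in recombination. If losing rad13 does nothing for growth, excision repair is an unlikely explanation.

4. Cross the single mutants afresh and dissect tetrads. See whether double-mutant spores generally grow at 34°C, and blot any exceptional growers.

5. Backcross your original knockouts, return rhp14 to them, and sequence the helicase allele. Hold off on the word "suppressor" until then, since losing Rhp14 might itself affect abundance.

You can propose interference by repair if the subunit remains scarce, rad13 loss also rescues, and the growth tracks with the rhp14 deletion and vanishes when the gene returns. A faint band alone is insufficient, as a second mutation could improve helicase activity or bypass the defect.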